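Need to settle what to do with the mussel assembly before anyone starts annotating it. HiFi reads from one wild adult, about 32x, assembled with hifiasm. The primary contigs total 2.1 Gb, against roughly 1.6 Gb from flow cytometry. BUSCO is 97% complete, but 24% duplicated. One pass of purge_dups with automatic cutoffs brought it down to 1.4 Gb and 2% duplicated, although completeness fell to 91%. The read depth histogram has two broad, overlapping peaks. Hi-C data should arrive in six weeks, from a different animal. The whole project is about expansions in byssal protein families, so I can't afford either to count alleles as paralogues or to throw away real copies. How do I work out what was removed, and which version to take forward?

I'd take neither forward yet, and repurge with manual cutoffs. The 2.1 Gb version retains haplotigs, while the drop to 1.4 Gb and 91% suggests overpurging, most likely because the overlapping peaks misled the automatic thresholds. Repeats and real paralogues mistaken for haplotigs are the next suspects.

Start with dups.bed, which labels every removed interval. Total the bases by class, then intersect it with the lost BUSCOs and with byssal loci located in the unpurged contigs. Losses under JUNK or HIGHCOV implicate the outer depth cutoffs, while HAPLOTIG, OVLP or REPEAT point to the middle cutoff or misleading alignments. Find the byssal genes with miniprot and tblastn, turning off low-complexity filtering and composition adjustment, which can hide these repetitive proteins.

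Next, plot the cutoffs over the histogram. If your 32x is based on 1.6 Gb, expect peaks near 16x and 32x. Try calcuts with -l 4 -m 24 -u 100, vary the middle value a few either way, and run get_seqs with -e to avoid cutting inside contigs. Review HIGHCOV contigs for restoration. Aim for about 1.6 Gb, 96% complete and under 5% duplicated. If that fails, rerun hifiasm with --hom-cov set to the homozygous peak and -s lowered to about 0.4.

Judge byssal copies individually, using hifiasm's hap1 and hap2 outputs and the graph. Alleles share flanking genes and occupy alternative paths, whereas paralogues have different neighbours or sit in tandem, joined by spanning reads. Half depth alone doesn't justify removal, because mussels have many hemizygous genes. After remapping, depth well above 32x suggests collapsed or discarded copies. Report counts per haplotype where the locus is phased.

Scaffold the best repurged version, keeping the removed sequence, and annotate afterwards. Hi-C from another animal can order contigs and expose leftover haplotigs, but don't use it to phase this one or to overrule copy numbers supported by your HiFi reads.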